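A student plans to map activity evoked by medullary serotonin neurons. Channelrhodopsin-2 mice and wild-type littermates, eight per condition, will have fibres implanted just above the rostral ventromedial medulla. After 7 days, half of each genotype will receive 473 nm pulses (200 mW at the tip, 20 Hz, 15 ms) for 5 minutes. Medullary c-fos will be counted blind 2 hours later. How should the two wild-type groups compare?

Let's start with what the wild-type tissue receives. It has no channelrhodopsin, so we might expect light to do nothing, but absorbed light becomes heat. Pulses of 15 ms at 20 Hz give a 30% duty cycle, so 200 mW averages 60 mW, or 18 J over five minutes. If we assume a 200 µm fibre, the peak irradiance at the tip is about 6,000 mW/mm², whereas channelrhodopsin needs roughly 1 to 5 mW/mm² at the cell. A few milliwatts to perhaps 20 mW would be usual.

Now we set heating against cooling. Blue light is mostly absorbed within about a millimetre. Taking thermal conductivity as 0.5 W per metre per kelvin and a source radius of 0.5 to 1 mm, we divide the power by 4π times conductivity times radius and get roughly 10 to 20°C. Escaping light and blood flow will reduce that, but we would need more than a tenfold reduction to get below 1°C. Pulsing won't save us, because heat takes seconds to leave this volume and the gaps last only 35 ms. Five minutes is ample to reach a plateau.

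Even a few degrees can change neuronal firing, and this rise could injure tissue. Both induce c-fos, and at two hours we are near the protein's peak. Implantation can induce it too, but that should largely have subsided by day seven and is shared by both groups.

So we should expect illuminated wild types to show clearly more c-fos than unilluminated ones near the tip, possibly surrounding a damaged core with few labelled cells. The transgenic map would carry the same artefact. We should drop to about 5 to 10 mW (1.5 to 3 mW on average), check in a pilot that this drives the serotonin neurons while leaving wild-type c-fos at baseline, and keep all four groups.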